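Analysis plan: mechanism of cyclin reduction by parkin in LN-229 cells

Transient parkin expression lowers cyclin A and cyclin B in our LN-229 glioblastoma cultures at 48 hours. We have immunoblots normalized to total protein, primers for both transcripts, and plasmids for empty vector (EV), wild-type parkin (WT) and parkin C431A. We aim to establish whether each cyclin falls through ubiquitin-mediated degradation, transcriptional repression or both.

Scoring recovery under C431A as degradation could misassign an entirely transcriptional effect. C431S can impair cyclin mRNA repression, and we cannot assume that alanine spares it. Our deciding construct will therefore be intact parkin bearing an N-terminal nuclear export signal (NES).

1. We will quantify nuclear/(nuclear + cytoplasmic) parkin by immunofluorescence and fractionation, and reduce WT plasmid until expression matches the fusion.
2. We will measure both transcripts under every construct, accepting the separation only if NES loses WT's repression. Support is limited to stable expression, making this check essential.
3. For each cyclin protein, we will report R = (EV − NES)/(EV − WT). Values near zero support repression, intermediate values suggest mixed control or incomplete export, and values near or above one indicate a sufficient cytoplasmic mechanism. R will not be presented as percent degradation.
4. Protein loss that persists after mRNA recovers will indicate probable dual control.

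Confirmation will use promoter occupancy, binding-site deletion reporters, co-immunoprecipitation and half-lives. Nuclear degradation would defeat the design, and the tag may change ligase activity.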